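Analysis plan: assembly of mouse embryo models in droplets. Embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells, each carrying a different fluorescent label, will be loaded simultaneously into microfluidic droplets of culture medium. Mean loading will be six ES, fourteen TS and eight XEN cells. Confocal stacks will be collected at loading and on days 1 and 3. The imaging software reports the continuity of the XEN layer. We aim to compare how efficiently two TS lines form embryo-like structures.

A hasty ranking by XEN continuity would count a coat around ES alone as a success, and could blame a TS line for exclusion caused by loading. XEN binds ES more strongly than TS does. About five XEN cells leave ES surface free for TS, whereas about ten can cover it first. Random loading around a mean of eight will span both conditions.

1. We will check the adhesion ranking for each TS line from doublet contact angles after one hour, taking larger angles to suggest stronger adhesion. If XEN–ES exceeds ES–TS, we will treat XEN number as a likely determinant of contact.

2. Before the main comparison, we will test means of four, five, eight and ten XEN cells, with ES and TS inputs fixed. This is the decisive step. Laboratories have had mixed results and no precise threshold is established, so the effect must be verified in our droplets.

3. We will count each cell type in every droplet at loading, since the mean conceals individual doses.

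4. On day 1, partial XEN coverage of ES will be recorded as a normal intermediate, and complete enclosure as a warning of excess XEN. Sorting largely stops by then, so we will not extend culture to rescue failures.

5. On day 3, we will stain all three lineages. Success will require one ES compartment directly touching one TS compartment, with a XEN monolayer around both. Enclosure of ES alone and incomplete coats will be tallied separately, as will split compartments, which point instead to variable cadherin expression.

6. We will select a dose that preserves contact and still completes the coat, then compare the lines at matched ES and XEN counts across independent runs. Sample sizes will allow for wild-type yields of only around 15%.

7. We will repeat the titration if ES number or cell size changes, because the available ES surface probably sets the threshold.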